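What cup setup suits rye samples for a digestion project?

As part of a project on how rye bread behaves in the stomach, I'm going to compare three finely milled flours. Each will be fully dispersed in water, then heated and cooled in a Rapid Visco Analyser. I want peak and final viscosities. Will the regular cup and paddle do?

Best answer: A viscosity trace represents the whole sample only when the cup's contents are mixed. That becomes a problem when chewed cereal is digested in the analyser, because the paddle drags the mass around the smooth cup. Thin wall baffles are a workable remedy there.

Your flour is fully dispersed, so there is no chewed mass to drag. This is ordinary pasting, and baffles would only alter the geometry and spoil comparison with standard results. Keep the solids content and temperature programme consistent, and use the regular cup and paddle.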